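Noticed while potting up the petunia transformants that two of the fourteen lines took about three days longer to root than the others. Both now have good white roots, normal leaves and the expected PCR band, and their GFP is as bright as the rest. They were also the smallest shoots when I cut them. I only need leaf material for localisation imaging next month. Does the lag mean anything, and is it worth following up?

The lag almost certainly means nothing, and I wouldn't follow it up. Smaller shoots commonly take a little longer to root because they have less leaf area and fewer reserves, and three days is well within the normal spread for petunia, even among cuttings of the same plant. With good roots, normal leaves, the expected band and equally bright GFP, those two lines are as usable as the other twelve.

Your time is better spent getting good leaves for next month:

1. Harden off all fourteen in the same way, keeping them covered for the first few days and opening the vents gradually over a week or so. The two small ones will use less water, so take care not to leave their compost sodden.

2. Have a quick look at each line under the microscope a week or two before the main session, and choose at least three independent lines that show the same pattern. Moderate expressers are often best, because very high expression can cause aggregates or push the fusion into other compartments.

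3. Image young, recently expanded leaves that grew after potting up, as those formed in culture often deteriorate during acclimatisation. Pinching out the tips of established plants will give you more fresh growth.

4. Mount a small piece in water with the lower epidermis facing the coverslip, and image it promptly. Gently infiltrating it with water in a syringe first removes the air spaces and gives a noticeably clearer picture.

5. Include an untransformed leaf at identical settings, since trichomes and damaged cells can fluoresce in the GFP channel. Exciting at 488 nm and collecting at about 500 to 530 nm keeps most of the chlorophyll signal out.

If either line is still a bit small on the day, just take leaves from the others, as you have far more lines than you need.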